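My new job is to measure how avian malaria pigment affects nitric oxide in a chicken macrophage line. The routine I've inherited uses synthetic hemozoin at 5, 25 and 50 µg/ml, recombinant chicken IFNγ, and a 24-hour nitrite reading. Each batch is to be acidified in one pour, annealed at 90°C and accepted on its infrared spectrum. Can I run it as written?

The usual objection is that mammalian interferon won't prime bird cells, but ours is the chicken protein.

I'm less comfortable with accepting an imitation particle on chemical identity alone. Growth conditions can change a powder's fineness without changing its bonds, and finer powders often do more per milligram, probably by presenting more surface.

One pour and high heat favor nanocrystalline clumps. In a mouse macrophage line these give about a threefold boost over IFNγ, while synthetic crystals of parasite size give twofold. Chicken cells might likewise overreact, although I'd need both forms on one plate to know.

So I'll rewrite the routine to control size, with stirring throughout dissolution and a 20-minute dropwise acidification, followed by 18 unstirred hours at 70°C. Electron microscopy should show 0.8–1.0 µm crystals, and I'll image avian pigment too, to check that target. Because natural pigment can outperform acid-precipitated material in mouse cells, I'll assume no direction of bias until I've compared the avian pigment with my batch, heme for heme.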